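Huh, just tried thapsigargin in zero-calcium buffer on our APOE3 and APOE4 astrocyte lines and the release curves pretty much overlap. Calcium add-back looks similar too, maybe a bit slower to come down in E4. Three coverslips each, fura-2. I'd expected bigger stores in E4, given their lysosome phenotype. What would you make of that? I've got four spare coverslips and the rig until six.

If your buffer was serum-free, I wouldn't call the stores equal yet. In immortalized lines, removing serum can raise E3's ATP-evoked ER release and calcium entry within minutes while E4 barely changes, hiding a difference. That may not hold for your lines or for thapsigargin, but it's easy to check.

Thapsigargin also largely spares acidic stores, so you haven't tested the lysosomes yet. The slower fall in E4 could mean slower clearance or more persistent entry, but with three coverslips each it's only a lead.

Assuming your spares are two per genotype, I'd run all four with 10% FBS in every solution after loading, alternating E3 and E4:

- Rest for 20 minutes and record two minutes of baseline, then switch to calcium-free buffer for a minute or two, with 2 mM EGTA at pH 7.4 to cover the serum's calcium. Keep that interval fixed, because stores run down.
- Add 1 µM thapsigargin and wait for the ratio to settle, usually 8 to 10 minutes. Serum binds it, so release may be slower.
- Add 200 µM GPN to probe the acidic pool and record for five minutes. GPN can release ER calcium too, which is why you empty the ER first.
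- Finish with 2 mM calcium add-back without EGTA, then switch to EGTA again at the plateau. A slower fall in E4 with entry removed would point to clearance, although that's exploratory after GPN.

Allow about 30 minutes of recording per coverslip, stagger the loading and remeasure background in serum. Compare the areas under the thapsigargin and GPN responses, and check the raw 340 and 380 signals, since GPN shifts pH and can cause dye loss.

If you have no GPN, use 2 µM ionomycin after thapsigargin to clear the remaining non-acidic stores, followed by 10 µM nigericin or monensin, all without calcium or serum, which binds ionophores. If you have none of those, repeat today's protocol in serum with the final EGTA switch, which tests your decay observation cleanly.

A larger ER or acidic release on both E4 coverslips would justify repeating across three platings, with and without serum. If they overlap again, try the TRPML1 agonist ML-SA1 at about 20 µM next time, since lysosomes can hold similar amounts of calcium and still release it differently.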